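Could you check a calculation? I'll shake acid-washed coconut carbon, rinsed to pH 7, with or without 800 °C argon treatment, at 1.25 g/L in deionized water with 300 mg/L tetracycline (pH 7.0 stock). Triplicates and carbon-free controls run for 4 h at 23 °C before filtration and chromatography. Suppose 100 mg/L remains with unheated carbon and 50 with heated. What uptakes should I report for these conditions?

Let's start with the mass balance: uptake equals the drop in concentration divided by the carbon dose. The unheated carbon removes 300 − 100 = 200 mg/L, and the heated carbon removes 300 − 50 = 250 mg/L, each using 1.25 g/L.

Before dividing, we should consider pH, since the water has no added buffer. Heating under argon removes acidic surface groups and tends to make carbon more basic, so the two suspensions could drift apart and change tetracycline's charge. Rinsing to pH 7 and starting with a neutral stock limit this, although some drift is possible. Even a sizeable shift would mainly affect why the carbons differ, while the amount removed would still be what we measured. Final pH is worth recording, and we would need matched pH to attribute the difference purely to surface affinity.

Could tetracycline disappear by another route? Degradation or filter binding would have to remove 12.5 mg/L to add 10 mg/g to an uptake. Large losses are unlikely in four hours at 23 °C near neutrality, and the carbon-free controls will reveal losses in solution or on the filter.

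With those controls near 300 mg/L, we report 200/1.25 = 160 mg/g for unheated carbon and 250/1.25 = 200 mg/g for heated carbon. That is 25% more uptake after heating, with removals of 67% and 83%. We label these as four-hour uptakes at 23 °C, initial pH 7.0, 300 mg/L tetracycline and 1.25 g/L carbon, without claiming equilibrium or maximum capacities.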